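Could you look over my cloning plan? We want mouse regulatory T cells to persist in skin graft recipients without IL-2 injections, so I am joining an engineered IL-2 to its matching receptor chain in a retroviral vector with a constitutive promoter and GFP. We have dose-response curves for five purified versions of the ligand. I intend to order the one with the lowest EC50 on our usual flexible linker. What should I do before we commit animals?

Expand the order to include your weak ligands, even selective ones that looked useless as proteins. Soluble potency can rank these fusions backwards, with a weak ligand sustaining the cells and a potent one leaving them essentially starved. Tethering promotes binding but does not ensure that the receptor stays available. A tight binder might engage soon after synthesis and send it for degradation, although that explanation is untested.

1. Model the distance between the termini and pair every ligand with several linkers that span it. About 15–26 residues suits a gap near 41 Å. Include glycine-serine and CD25-derived linkers, because ligands differ in which they need.

2. Transduce, withdraw cytokine, and keep starved and fed controls alongside. Stain phospho-STAT5 when GFP appears, around 15–18 hours after transduction, and again around day three.

3. Read the GFP-negative cells in each well. Signal there means that the fusion is stimulating neighbors.

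4. Rank by the GFP-positive fraction on day five of withdrawal divided by that on day one. Confirm enrichment with Bcl-2 and dye dilution. Let this decide, since a construct can give one good phospho-STAT5 reading and still fail to support cells.

5. Investigate failures before raising affinity. A fading early peak with Socs2 and Cish induced suggests feedback. Low signal throughout, with transgene RNA present and neither gene induced, suggests an upstream block. In that case, compare surface and total fusion protein, which GFP does not measure.

6. Verify that the winner still responds to native IL-2 and other common gamma-chain cytokines. Confine it to regulatory cells, for example by Foxp3 knock-in, because it can make autoreactive conventional T cells more harmful.

I would provisionally bet on a weak ligand. However, the evidence comes from one mouse receptor system and identifies no ideal affinity, so keep your favorite in the comparison.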